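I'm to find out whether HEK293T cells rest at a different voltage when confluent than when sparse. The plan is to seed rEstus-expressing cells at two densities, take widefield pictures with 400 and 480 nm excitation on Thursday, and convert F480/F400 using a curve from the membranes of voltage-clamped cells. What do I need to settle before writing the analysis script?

I need to settle which pixels count. Whole-cell outlines would take in internal spots that shine at 400 nm yet barely show at 480 nm, lowering the ratio and making cells look too depolarized against our curve. I'll trace each rim, view it at both wavelengths, and keep only well-localized, spot-free stretches. Those same pixels give R = (F480 − background480)/(F400 − background400). The weak 400 nm signal needs accurate background, even in crowded dishes. Sparse, confluent and clamped cells will all go through this one procedure.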